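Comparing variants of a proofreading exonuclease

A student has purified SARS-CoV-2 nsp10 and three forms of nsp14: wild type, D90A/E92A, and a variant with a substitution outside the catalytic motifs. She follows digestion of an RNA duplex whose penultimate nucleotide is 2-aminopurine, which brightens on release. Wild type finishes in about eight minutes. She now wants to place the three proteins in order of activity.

The order must be measured, since a substitution outside the catalytic motifs can be more disabling than one within them. Even D90A/E92A cannot be assigned zero. Limited evidence supports an nsp10-dependent lag and slow rise with this reporter, and a related coronavirus mutant can also retain activity. Other laboratories find no cleavage by FRET or gels despite ample enzyme. Because the difference is unexplained, each preparation needs its own test.

Record well beyond the wild-type plateau, here for an hour or more, with substrate alone defining zero. Using equimolar standards of intact RNA and free reporter, calculate conversion as (F − F_RNA)/(F_free − F_RNA). Compare lags and subsequent linear slopes per unit enzyme. Short reads can miss a slow enzyme that must make two excisions, while late endpoints understate its defect.

Before attributing a rise to stray RNase, assay every separately purified subunit alone, including each mutant, and then the mixtures at matched concentrations. Comparable activity in one component suggests contamination. Activity confined to the mixture supports intrinsic catalysis but cannot exclude wild-type carryover. Cross-check by FRET or gel, and report whether activity was detected, with conditions and detection limit.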